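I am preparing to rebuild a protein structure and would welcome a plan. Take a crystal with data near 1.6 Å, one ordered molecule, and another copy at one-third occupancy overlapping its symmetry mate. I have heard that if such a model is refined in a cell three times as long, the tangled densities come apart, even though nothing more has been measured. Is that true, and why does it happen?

Yes, they come apart, and the reason is that REFMAC5 fills unmeasured reflections with values calculated from your model.

In the measured cell, the molecule has about a third of normal density, superimposed on its mate's. A tripled model puts those alternatives at different sites. Your observations supply only every third reflection along the tripled direction, and by themselves they would reproduce the same overlap in each subcell. The other two-thirds distinguish the subcells, and all of them come from the model. You therefore gain no experimental information.

You can gain a considerably easier map to work in, though I couldn't put a figure on the saving. Correct regions can fit strikingly well. Unbuilt regions may look unusually murky yet remain traceable, and wrong residues can still stand out.

Here is one workable route.

1. Rule out twinning, a wrong symmetry assignment and superlattice reflections missed during processing.

2. Find an axis whose tripling gives packing without clashes. I'll assume it is a. Retain the space group provided its operators remain valid.

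3. Add copies of the ordered molecule shifted by one and two original a lengths. Include the overlapping molecule once, and make every occupancy 1.0.

4. Convert each index to (3h, k, l). Completeness will fall to one-third. Assign free-R flags to the full reflection list, keeping those you already have, so that the fill-in takes place.

5. Rebuild the overlapping molecule and one ordered molecule, recreate the shifted copies, and refine under noncrystallographic symmetry restraints. Repeat as needed, examining geometry and rotamers closely. The difference map retains the original periodicity, so use chemistry and contacts to decide where each peak belongs.

6. Return to the measured cell and discard duplicates. Leave the ordered molecule at 1.0, give the overlapping molecule and its solvent 0.33, and refine once against the original data.

For your crystal, do the building in the tripled cell, then judge R-free and difference density in the measured cell and deposit that model.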